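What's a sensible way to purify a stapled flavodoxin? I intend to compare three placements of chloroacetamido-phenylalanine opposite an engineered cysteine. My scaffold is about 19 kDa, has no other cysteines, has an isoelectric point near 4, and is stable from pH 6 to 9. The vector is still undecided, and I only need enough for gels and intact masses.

Best answer: Competing thiols are the standard worry, but your scaffold has none. You will, though, be purifying something that can still react with copies of itself, and in such cases the workup may influence whether you recover closed loops or linked chains.

With your electrophile, His tagging plus nickel purification can give myoglobin dimers and oligomers even at good sites. No one has pinned down why. Flavodoxin may or may not do likewise, but if it does, you could reject a workable placement.

Leave the tag out of the gene and use ion exchange. Myoglobin takes a cation exchanger at pH 6, but your acidic protein calls for an anion exchanger, such as Q Sepharose, at that pH. Elute with salt, check for truncation, and hold the pool overnight near pH 8.5 before comparing placements. If purity is poor, test tagged and untagged versions of one design side by side before switching.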